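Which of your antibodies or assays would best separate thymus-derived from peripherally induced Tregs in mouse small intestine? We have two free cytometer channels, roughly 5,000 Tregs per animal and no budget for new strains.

I don't sell reagents, but I'd use your two channels for Helios and neuropilin-1, accepting that no marker proves origin.

1. Stain neuropilin-1 (clone 3E12 or 3DS304M) before fixation, using a bright fluorochrome such as PE or BV421. Run spleen with and without your gut digestion to check that the epitope survives.
2. Stain Helios (clone 22F6, for example in Alexa Fluor 647) alongside Foxp3 for 45 to 60 minutes in transcription factor buffer. Titrate both antibodies on spleen to save gut cells.
3. Acquire the whole sample. With 5,000 Tregs, even a 10% subset gives about 500 events, so you needn't pool mice.
4. Report double positives as thymic-like, double negatives as peripheral-like and discordant cells separately. Induced Tregs can gain either marker with activation or inflammation, and can carry both even in untreated Rag-deficient DO11.10 mice. That may vary by colony, so if you use that line, check the thymus for Foxp3+ cells before applying these labels.

Swap neuropilin-1 for RORgamma-t (clone Q31-378 or B2D) if digestion damages it, the tissue is inflamed or you mainly want microbiota-induced Tregs. Many food-induced Tregs lack RORgamma-t, so keep the cells negative for both it and Helios in your analysis.

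Skip Foxp3 TSDR methylation, since stable peripheral Tregs also demethylate it. For direct evidence of induction, transfer naive CD4 cells, provided you already have congenic mice.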